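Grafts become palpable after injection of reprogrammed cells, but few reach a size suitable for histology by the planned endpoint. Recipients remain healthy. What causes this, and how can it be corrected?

Most likely, too few pluripotent cells survive injection, and the early lump is largely matrix. Inject 1 to 5 million cells from undifferentiated cultures as small clumps in cold 50% Matrigel, with ROCK inhibitor for primed cells.

Weekly caliper measurements and histology of one nodule help separate the other causes. Steady but slow growth needs a longer approved endpoint, typically 4 to 6 weeks for mouse cells and 8 to 12 or more for human cells.

An early plateau suggests incomplete reprogramming. Check endogenous OCT4 and NANOG and try another clone. For inducible lines, give doxycycline until grafts are well established, then withdraw it for differentiation. Doxycycline-dependent pig grafts may shrink quickly without it, so let those approach 10 mm first, then measure daily and harvest within a week of withdrawal.

Shrinkage with inflammation suggests rejection, so use NSG recipients. If grafts remain small, try the testis or kidney capsule, and embed even tiny nodules whole.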